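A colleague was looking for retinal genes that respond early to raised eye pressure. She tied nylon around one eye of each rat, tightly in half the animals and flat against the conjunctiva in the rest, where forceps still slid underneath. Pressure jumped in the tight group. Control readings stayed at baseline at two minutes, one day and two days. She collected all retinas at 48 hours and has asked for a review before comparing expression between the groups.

Her controls are suitable, and she can run the comparison as planned.

The thing to check with a flat sham is how long it stays on the eye. When retained for three to five weeks, such a loop can produce sustained hypertension, even though it admitted forceps and left pressure normal at surgery. The controls can then lose ganglion cells too, which understates the treatment effect. An experiment of that length needs very loose shams with visible gaps, checked weekly against a pressure rule chosen in advance.

Her retinas were collected at 48 hours, well before that slow rise would be expected, and her readings show normal control pressures through to collection. There is no reason to repeat the surgery.

She should treat each rat as one replicate, balance the groups across RNA preparation batches, and compare tight with sham eyes, correcting for multiple testing. Both groups had needle passes and nylon on the eye, so the contrast accounts for those shared influences and describes the early response to constriction.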